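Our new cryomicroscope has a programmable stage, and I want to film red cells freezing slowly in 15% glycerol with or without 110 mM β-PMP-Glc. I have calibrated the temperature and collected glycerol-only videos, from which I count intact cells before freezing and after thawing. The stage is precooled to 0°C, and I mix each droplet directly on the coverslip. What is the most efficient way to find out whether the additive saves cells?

Most people would mix on the cold stage, start filming, and halve the concentration if cells burst. Both moves can mislead. Without time in the warm, this additive can leave survival 10–20 points under the glycerol baseline, and 55 mM can be harmful even where 110 mM helps. Smaller crystals on screen do not prove protection either.

Mix in a tube instead, leave it for 10 minutes at room temperature, and only then load the stage. Make a fresh mixture for each video, because one left standing for half an hour may be past its best.

Trigger ice at −5°C, pause five minutes, descend at 1°C/min to −40°C, continue to −80°C, and rewarm rapidly to 37°C. Divide the final intact count by the starting count and compare with glycerol droplets given identical handling.

The useful 5–10 minute window is thinly documented and may shift in tiny droplets. Map it with 0, 5, 10 and 30 minute waits, both on the bench and on ice, each with a control. Then try doses on either side of 110 mM.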